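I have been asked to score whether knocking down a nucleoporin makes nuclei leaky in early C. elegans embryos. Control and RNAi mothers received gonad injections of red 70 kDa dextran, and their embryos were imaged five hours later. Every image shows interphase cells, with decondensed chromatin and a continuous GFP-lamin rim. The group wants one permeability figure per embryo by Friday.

Is dextran suitable here? It misleads as a baseline for spindle enrichment, because it accumulates in that region once the nuclear envelope has broken down. These cells are all in interphase, though, and I am only asking whether their envelopes keep it out. That is dextran's standard job, so I'll use the images as they are.

I'll subtract background, divide mean nuclear intensity by mean cytoplasmic intensity and average within each embryo. Control nuclei should be dark, and a higher ratio after knockdown would indicate a leakier barrier.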